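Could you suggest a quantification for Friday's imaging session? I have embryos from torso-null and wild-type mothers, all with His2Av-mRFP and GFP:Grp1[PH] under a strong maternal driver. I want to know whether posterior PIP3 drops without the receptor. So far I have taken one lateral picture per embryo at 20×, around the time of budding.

Switch to movies of individual buds, with embryos mounted posterior end down. Without Torso, this abundant sensor can remain polar and even expand, perhaps by binding other phosphoinositides, so lateral pictures could conceal a drop. Segment each bud in three dimensions, divide its mean membrane intensity by its mean cytoplasmic intensity excluding the nucleus, and average per embryo. Align on cycle 10 metaphase and plot the preceding five minutes. Run your Mann–Whitney test at metaphase, because the genotypes can look alike just minutes earlier. Evidence for that timing is thin, so inspect the whole curve.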